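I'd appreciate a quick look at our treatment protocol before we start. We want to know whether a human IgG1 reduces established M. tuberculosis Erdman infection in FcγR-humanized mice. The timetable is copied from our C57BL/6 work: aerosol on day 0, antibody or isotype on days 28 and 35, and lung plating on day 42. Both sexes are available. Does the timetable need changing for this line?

You can keep your timetable. Copying a wild-type date causes trouble when lungs are taken at around two weeks, because humanized controls may then have lower burdens that leave little room for a further drop. That gap has largely closed by four weeks. You begin treatment on day 28 and count on day 42, so your whole comparison falls after it.

1. Infect all animals together and randomize them to the two treatments, with similar numbers of males and females.
2. Allow about 16 × (SD/difference)² animals for each treatment, taking the SD from this line and expressing both terms in log10 CFU.
3. Save serum before the first injection, then dose on days 28 and 35.
4. Plate lungs on day 42 and report the difference in mean log10 CFU with its confidence interval.

The anti-human response is timed from the first injection and generally takes four to five weeks to rise. Your mice will have had only two weeks of exposure, and comparing terminal serum with the saved sample is a sufficient check.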